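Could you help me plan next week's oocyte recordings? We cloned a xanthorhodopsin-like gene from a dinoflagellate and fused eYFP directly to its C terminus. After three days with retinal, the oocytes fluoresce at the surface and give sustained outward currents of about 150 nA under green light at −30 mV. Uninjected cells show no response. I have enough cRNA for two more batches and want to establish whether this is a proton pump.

Keep your construct. A C-terminal tag can abolish rhodopsin photocurrents, so a silent fusion would call for untagged and trafficking-enhanced versions. Yours already gives clear currents and needs no redesign.

Go straight to identifying the ion. Record from −120 to +30 mV beside a known pump, then substitute N-methyl-D-glucamine for sodium and aspartate for chloride. Next, vary bath pH from about 5.6 to 8.8. An outward proton pump will keep working through both substitutions, and its current will shrink at acidic pH and negative voltages without reversing.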